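How can a scan miss a real loss of bone? A hole in a mouse skull heals mostly from the inner surface. Delete a gene only at the outer surface and cut edge, and the shortfall there can vanish among old bone and unaffected growth. Totals understate whatever happens in just one part.

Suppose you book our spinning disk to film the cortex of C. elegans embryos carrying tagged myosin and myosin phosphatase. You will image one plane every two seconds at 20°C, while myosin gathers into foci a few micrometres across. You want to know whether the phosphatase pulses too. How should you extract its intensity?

The foci, like those healing sites, are small parts of the specimen, and the remaining cortex corresponds to the unaffected bone. Your problem could be worse than dilution, however. If a focus draws protein from nearby cortex, the surrounding loss subtracts from the gain, and a pulsing protein looks steady.

Myosin phosphatase does this in fly follicle cells, shifting toward the myosin patch while its total at the basal surface barely changes. In worms that is only a suspicion, so we recommend measuring at two scales. Using the myosin channel alone, fit a small square inside a focus's half-maximum contour, following the focus if it travels. Extract both channels from that square and from the whole imaged cortex, correct bleaching, and divide each trace by its mean. Foci pulsing out of step can also leave the total flat, so infer redistribution only if the surroundings dim as the focus brightens.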